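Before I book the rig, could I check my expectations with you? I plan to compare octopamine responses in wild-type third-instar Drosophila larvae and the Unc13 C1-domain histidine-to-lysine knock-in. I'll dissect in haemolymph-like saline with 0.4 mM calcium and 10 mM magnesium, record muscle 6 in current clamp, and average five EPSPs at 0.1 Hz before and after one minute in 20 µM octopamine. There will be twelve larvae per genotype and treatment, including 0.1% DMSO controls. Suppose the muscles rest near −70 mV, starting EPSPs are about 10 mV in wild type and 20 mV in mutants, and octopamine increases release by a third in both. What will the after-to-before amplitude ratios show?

You should see clear potentiation of similar size in both genotypes, with ratios of roughly 1.2 to 1.3, while the DMSO controls stay near 1.0.

The thing I'd want to work through is nonlinear summation, since a larger EPSP uses up more of its own driving force and your mutants start twice as high. Taking the reversal potential as roughly 0 mV gives you 70 mV to work with. In the simple steady-state model, synaptic conductance is proportional to V/(70 − V). For wild type that is 10/60, and raising it by a third gives an EPSP of about 12.7 mV, a ratio of 1.27. For the mutant it is 20/50, and the same increase gives about 24.3 mV, a ratio of 1.22.

Those are rough figures, and that model tends to overstate the compression for brief synaptic currents, because some of the current goes into charging the membrane. So both ratios will fall a little short of 1.33, with the mutant lower by around 0.05 at most. That is probably smaller than your scatter between larvae and hard to resolve with twelve per group, and it comes nowhere near making the mutant look unresponsive.

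I'd book the rig. Expect wild type to go from 10 to about 13 mV and the mutant from 20 to about 24 or 25 mV, with the octopamine response evident in both.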